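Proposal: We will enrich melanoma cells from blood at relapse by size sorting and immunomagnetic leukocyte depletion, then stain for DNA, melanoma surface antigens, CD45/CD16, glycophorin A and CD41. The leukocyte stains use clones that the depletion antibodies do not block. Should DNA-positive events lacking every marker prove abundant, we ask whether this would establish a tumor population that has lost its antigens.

Review: Masked leukocytes would be the standard objection, and the choice of clones answers it. My concern is that a blank surface is being read as a cell's phenotype. An object with no surface at all gives the same reading and, if sufficiently large, is enriched by the same steps.

Bare nuclei are such objects. They can constitute nearly half the background in these preparations, considerably more than erythroblasts. Abundant blank events are thus expected even without antigen loss, and the proposed inference could greatly exaggerate tumor burden.

Please score them directly with fluorescent concanavalin A, which binds the nuclear envelope, calibrated on intact cells and isolated nuclei. Require lectin positivity with all tumor and lineage stains negative, confirm the lack of cytoplasm in brightfield, and run healthy blood in the same way. The stain cannot reveal which cells the nuclei came from. Marker-negative tumor cells may remain among the unclassified events, but seek independent evidence for them only after the bare nuclei have been counted separately.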